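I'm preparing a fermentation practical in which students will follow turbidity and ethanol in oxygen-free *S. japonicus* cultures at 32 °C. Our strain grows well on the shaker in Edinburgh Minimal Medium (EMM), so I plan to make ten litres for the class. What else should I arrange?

Rehearse before making that batch, because success in air does not establish anaerobic growth. This yeast manages without added sterols, sometimes at near-aerobic speed in EMM at 37 °C, but labs get inconsistent EMM results and the cause is unknown.

At 32 °C, grow one oxygen-free EMM passage to dilute aerobic lipids, then follow turbidity in a second. Include aerobic flasks, and repeat everything in yeast extract with supplements (YES). If just the oxygen-free EMM stalls, teach with a tested substitute: YES or buffered, supplemented yeast nitrogen base.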